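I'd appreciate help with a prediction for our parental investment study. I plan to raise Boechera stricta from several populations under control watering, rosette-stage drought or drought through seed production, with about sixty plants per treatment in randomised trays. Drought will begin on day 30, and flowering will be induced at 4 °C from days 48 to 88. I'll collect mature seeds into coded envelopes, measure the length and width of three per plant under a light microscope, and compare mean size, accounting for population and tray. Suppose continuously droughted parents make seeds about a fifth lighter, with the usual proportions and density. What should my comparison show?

Length and width are linear measures, whereas mass follows volume. They could miss a provisioning difference if seeds became only thinner or less dense, but you have specified unchanged proportions and density, so the lighter seeds must be smaller in every dimension. Each dimension scales with the cube root of 0.8, which is about 0.93.

Three seeds give a noisy value for one plant, but your comparison averages about sixty parents per treatment. If plant means vary by roughly 10%, including seed sampling, the standard error of the treatment difference is about 2%, comfortably below the expected change.

Your comparison should therefore show seeds from continuously droughted parents about 7% shorter and 7% narrower than controls, with length times width about 14% lower and the length-to-width ratio unchanged. On a seed a millimetre or so long, that is roughly 70 to 100 µm, readily measured with a calibrated microscope. Analyse the parent as the replicate. The rosette-stage group's result doesn't follow from your supposition.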